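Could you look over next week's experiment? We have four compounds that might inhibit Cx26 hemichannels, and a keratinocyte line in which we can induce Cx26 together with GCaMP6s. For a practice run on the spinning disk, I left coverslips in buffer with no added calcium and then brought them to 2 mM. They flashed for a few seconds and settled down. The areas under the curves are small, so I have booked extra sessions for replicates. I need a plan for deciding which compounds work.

Spend the first session on your preincubation buffer. A flash that simply settles suggests that you are missing the largest part of the response. After the spike of the first 20 seconds, Cx26 keratinocytes can produce a broad wave that crests two to three minutes after calcium addition. Too little calcium beforehand, even 20 µM, can remove it. Extra replicates will not restore that lost signal.

First, induce cultures for about 24 hours, avoiding prolonged expression of leaky channels. Hold separate confluent coverslips in your present buffer or in 40, 60 or 100 µM Ca2+ for 15 minutes at room temperature, each with and without 100 µM flufenamic acid. Treat 60 µM as the default.

Next, acquire one image per second. Collect 20 seconds of baseline, bring Ca2+ to 2 mM, and follow the cells for ten minutes. Check your dilution, since the wave also needs a final level above about 0.5 mM. End with roughly 0.4 µM ionomycin, which must clearly outshine both peaks to exclude indicator saturation, and discard the coverslip.

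Then subtract each cell's baseline, average the traces, and divide by the peak ionomycin rise. Take the area between calcium addition and the last frame before ionomycin. Adopt the buffer that retains both phases and gives the clearest gap between blocked and unblocked cells.

Finally, test the four compounds in that buffer alongside vehicle, uninduced cells, flufenamic acid and, ideally, a selective blocker. A smaller area suggests inhibition, though not necessarily in proportion. Use dye uptake for any compound that pushes fluorescence below baseline, where area stops representing calcium load.

The pilot matters because the lower calcium limit is poorly established across lines. Deprivation might empty stores that amplify the initial influx, but that remains a hypothesis, which thapsigargin pretreatment would help you probe.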